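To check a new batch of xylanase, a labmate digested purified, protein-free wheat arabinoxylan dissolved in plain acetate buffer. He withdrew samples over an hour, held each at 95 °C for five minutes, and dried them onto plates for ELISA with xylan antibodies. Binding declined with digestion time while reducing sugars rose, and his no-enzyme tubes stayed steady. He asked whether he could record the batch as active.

He can. Heat-stopping is a concern in liquid from un-pretreated plant biomass, where it can remove soluble arabinogalactan and rhamnogalacturonan-I signal, probably because those glycans precipitate with attached proteins. His substrate is a purified xylan with no attached protein, and he is reading only xylan epitopes, so that route of loss is absent. Heating is the sensible way to fix each time point. Falling binding is expected because short fragments do not stick to plates, and the reducing sugars confirm hydrolysis. He should keep his procedure as it is.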